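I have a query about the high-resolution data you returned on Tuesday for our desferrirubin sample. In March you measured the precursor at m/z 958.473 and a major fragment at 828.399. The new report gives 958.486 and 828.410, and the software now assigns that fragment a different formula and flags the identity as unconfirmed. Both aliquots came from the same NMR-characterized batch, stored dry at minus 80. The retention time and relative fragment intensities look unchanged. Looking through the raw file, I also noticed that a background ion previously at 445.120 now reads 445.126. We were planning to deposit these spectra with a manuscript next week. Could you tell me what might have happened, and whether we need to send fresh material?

This looks like a mass calibration error in our Tuesday run, and you should not need to send fresh material.

All three ions read high by about 13 to 14 ppm. The one at 445.120 is a common siloxane background ion unrelated to your sample, so its shift places the problem in the measurement. The unchanged retention time and fragment intensities also support an intact compound.

The likeliest cause is that lock mass correction was off or missed its reference, followed by a stale or faulty external calibration. The acquisition and calibration logs should distinguish these.

The shift also explains the new formula. Your March fragment corresponds to a loss of 130.074, consistent with a hydroxyornithine residue. The shifted value, 828.410, happens to match the mass expected for loss of an acyl group plus water (130.063). However, subtracting Tuesday's fragment from Tuesday's precursor gives 130.076, which still supports the March formula. A strong hydroxyornithine loss also fits desferrirubin's trans acyl groups, whereas its cis isomer, desferrirhodin, mainly sheds successive acyl groups.

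I suggest we proceed as follows:

- We will recalibrate Tuesday's data against 445.120, which should restore about 958.473 and 828.399. We will check other known ions across the range and confirm that the correction reaches the MS/MS scans.
- We will recalibrate the instrument and rerun any remaining solution, aiming for agreement within 3 ppm.
- We will reissue the report and aim to get you the new files before your submission.

Please hold off depositing Tuesday's files, since others could make the same misassignment. A fresh acquisition would be best, but the March spectra are suitable if time runs short. Corrected data are also acceptable with the recalibration stated. In the manuscript, describe the hydroxyornithine loss as proposed, because accurate mass supports a formula without establishing the fragmentation route.

We would only ask for another aliquot if none remains and you want a new acquisition, or if the discrepancy persists once the reference ions read correctly.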